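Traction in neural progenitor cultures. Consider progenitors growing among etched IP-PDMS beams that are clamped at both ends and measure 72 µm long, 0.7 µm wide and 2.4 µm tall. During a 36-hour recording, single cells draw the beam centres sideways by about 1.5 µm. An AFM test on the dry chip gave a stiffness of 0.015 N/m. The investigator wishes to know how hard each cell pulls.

Direct multiplication gives about 23 nN, which is probably far too high. Such beams can lose around five-sixths of their stiffness simply by being submerged, after which warmth and two days in medium matter little. A provisional estimate is thus 4 nN. That correction derives from a single material, geometry and etch, so a final answer requires calibration in liquid.

Mount a chip with beams near its edge at 90°. Select a calibrated tipless cantilever whose stiffness, k_c, lies within threefold of the expected wet value. Record slow, submerged force curves on rigid substrate and at midspan, and divide the first slope by the second to obtain S. For cantilever tilt θ, k = k_c/[(S − 1)cos²θ]. Confirm stability in warm medium and linearity to 1.5 µm, then multiply k by each live deflection.

The wet stiffness may exceed finite-element or bending-formula predictions by three to eight times. Tension from shrinkage is a plausible but untested cause. Keep the measured value, and apply no large-deflection factor derived for untensioned beams.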